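A hasty reader, seeing leukaemia cells die in the inactive control compound PIR3.5, would decide that its partner, the kinase inhibitor IPA-3, kills only through side effects. But in some lines the control has an unexplained toxicity of its own. That death cannot tell us how the inhibitor works.

Now consider RNA splicing. Short sequences are tested against an insert believed to be neutral. If that insert happens to suppress a splice site, a true suppressor matches it and is dismissed. The mechanisms differ, but both readers have mistaken a control's own action for background.

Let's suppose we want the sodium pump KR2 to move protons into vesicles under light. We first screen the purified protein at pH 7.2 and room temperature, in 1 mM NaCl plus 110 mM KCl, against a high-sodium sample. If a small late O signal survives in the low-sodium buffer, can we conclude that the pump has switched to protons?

Our potassium stands where the control compound and the insert stood. We chose it to do nothing, so we would hand its contribution to protons and build our vesicles on that mistake. In fact KR2 can pump potassium weakly, and potassium is the likeliest source of this signal, which barely appears in 1 mM sodium alone. Not every laboratory agrees, so you must check.

Keep the 1 mM sodium, replace potassium with non-transported N-methyl-D-glucamine, and match pH and ionic strength. A potassium signal should fade. Would its loss prove proton pumping instead? No, because O amplitude can move without any change in transport. To test protons, voltage-clamp cells at low sodium, vary internal pH from 6 to 9, and run a known proton pump alongside.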